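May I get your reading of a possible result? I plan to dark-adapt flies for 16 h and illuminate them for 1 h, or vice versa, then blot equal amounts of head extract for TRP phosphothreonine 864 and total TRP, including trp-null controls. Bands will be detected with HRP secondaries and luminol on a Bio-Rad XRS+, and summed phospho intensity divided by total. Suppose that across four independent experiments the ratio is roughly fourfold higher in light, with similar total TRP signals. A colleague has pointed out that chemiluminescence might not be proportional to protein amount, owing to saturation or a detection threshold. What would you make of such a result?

My first thought is to ask which way a nonlinear signal would push the ratio. Saturation, including local exhaustion of luminol, flattens strong bands. If it affected the light-treated phospho band, the true increase would be greater than fourfold. Saturation of the total TRP bands could hide a difference in protein, but explaining the result that way would need about four times more TRP in the illuminated samples. With equal head extract loaded and such short treatments, I find that implausible. The XRS+ also has a cooled CCD with a much wider linear range than film, and it flags saturated pixels.

A threshold deserves a little more thought, because a faint dark band, or too much background subtraction, could inflate the ratio. That might turn a real threefold change into fourfold. However, the same antibody is reading the same protein in both conditions, so a weaker band still means less phosphorylated epitope. To create fourfold from equal amounts, the response would have to differ between lanes, and do so in step with illumination in four independent experiments. Nonlinearity alone cannot do that.

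Provided the bands are absent from the trp-null lanes, I would read this as a real, light-dependent increase in TRP phosphorylation at threonine 864. I would report it as roughly fourfold in relative signal, which does not say what fraction of TRP is phosphorylated. A dilution series of the light extract would firm up the exact figure, but I would not need it to believe the increase.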